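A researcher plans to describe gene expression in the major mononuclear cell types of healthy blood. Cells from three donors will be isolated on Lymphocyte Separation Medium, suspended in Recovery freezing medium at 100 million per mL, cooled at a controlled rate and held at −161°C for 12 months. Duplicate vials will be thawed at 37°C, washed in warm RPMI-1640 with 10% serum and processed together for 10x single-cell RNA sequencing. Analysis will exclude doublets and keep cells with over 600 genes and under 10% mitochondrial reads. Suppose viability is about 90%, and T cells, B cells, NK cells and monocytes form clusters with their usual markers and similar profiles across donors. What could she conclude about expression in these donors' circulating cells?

I'll follow the RNA from the blood to the count table. The density separation leaves most granulocytes behind, which suits a study of mononuclear cells. Freezing comes next, and I wonder whether it rewrites the profiles. At −161°C, degradation and transcription effectively stop, so the twelve months matter little. The vulnerable periods are cooling and thawing, particularly in such a dense suspension, but 90% viability argues against serious damage.

During isolation and the warm wash, living cells can induce genes such as FOS, JUN and heat-shock genes. Agreement between donors wouldn't exclude this, since all share the handling. To overturn the description, however, the changes would have to rival the large differences between lineages. With prompt processing, I'd expect a modest shift in a limited set of genes, and the intact marker patterns fit that.

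Finally, washing and filtering remove damaged or RNA-poor cells, somewhat unevenly between types. That can shift proportions, but with all four populations recovered it is unlikely to change their average profiles much.

I think she can conclude that these profiles broadly represent expression in the donors' circulating T cells, B cells, NK cells and monocytes, and are similar across these three people. Claims about baseline stress-gene levels or exact cell frequencies would need a fresh comparison.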